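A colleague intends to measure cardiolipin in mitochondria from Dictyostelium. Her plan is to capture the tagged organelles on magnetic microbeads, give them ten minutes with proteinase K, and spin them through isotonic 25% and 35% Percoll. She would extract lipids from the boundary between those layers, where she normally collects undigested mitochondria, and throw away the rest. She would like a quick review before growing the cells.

The plan assumes that digestion leaves the band where it was. In bead-purified Acanthamoeba mitochondria, brief proteinase K treatment sends the main band from 25%/35% down to 35%/50%, with both membranes looking intact in electron micrographs. That shift isn't established for Dictyostelium, but if it occurs, her main band would pass through both layers and go out with the waste.

I recommend a third layer. From the bottom, she should use 2 mL of 50%, 2 mL of 35% and 4 mL of 25% Percoll, keeping final sucrose at 0.28 M throughout.

Before extracting any lipids, she should divide one preparation and omit the enzyme from one half, matching the warming, buffers and spins. Both halves go onto identical gradients for an hour at about 42,000 g and 4 °C in a swinging-bucket rotor. She should note the bands before removing anything, then compare how a matrix marker divides between the two interfaces. Depth alone is no evidence of damage.

With those changes, she should go ahead and extract from the interface carrying most of the treated sample's marker.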